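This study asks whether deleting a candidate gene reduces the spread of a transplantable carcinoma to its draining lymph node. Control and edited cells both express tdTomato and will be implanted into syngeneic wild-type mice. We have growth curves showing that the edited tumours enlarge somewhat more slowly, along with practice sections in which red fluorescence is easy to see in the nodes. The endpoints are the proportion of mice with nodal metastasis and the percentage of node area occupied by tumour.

The central requirement is to remove follicular dendritic cell (FDC) signal before scoring. In immunocompetent mice, FDCs accumulate tumour-derived tdTomato whether or not metastasis has occurred. They lack CD45, have large nuclei and form contiguous networks, so they survive both leukocyte exclusion and a cluster requirement. Including them would make uninvolved nodes appear positive and pull the ratio between groups towards one. Total fluorescence and reporter-only flow cytometry share this fault.

1. Nodes will be collected at a common primary tumour size, with tumour weight and days since implantation recorded. A single collection day would confuse slower growth with reduced spread.
2. Each node will be fixed and cryosectioned at three or more separated levels, extending throughout the node if small deposits are to be reported.
3. Sections will be stained for CD21/35 to identify FDCs and IgD to outline follicles, then imaged with DAPI and native tdTomato. Adjacent sections will receive CD169 and LYVE-1 to show sinus macrophages and lymphatics.
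4. Reticular fluorescence following CD21/35-bright networks will be excluded, as will puncta within macrophages.
5. A blinded reader will accept only intact, nucleated cells with reporter-filled cytoplasm that lack these markers. Candidates near follicles will require confocal z-stacks. Podoplanin will not be grounds for exclusion, since metastatic cells can acquire it.
6. Each mouse will be classified against a cutoff fixed before imaging. Percentage burden will equal 100 × summed confirmed tumour area / summed node area.

Any positive node with exclusively follicular signal will be reviewed. Mice bearing a poorly metastatic labelled line will provide a reference for transferred protein, which tumour-naive mice cannot supply.

Support for this approach comes from one mammary carcinoma model, and neither error rates nor ideal section spacing are established. We will therefore record FDC-associated reporter area separately to show how much it would have inflated our own scores.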